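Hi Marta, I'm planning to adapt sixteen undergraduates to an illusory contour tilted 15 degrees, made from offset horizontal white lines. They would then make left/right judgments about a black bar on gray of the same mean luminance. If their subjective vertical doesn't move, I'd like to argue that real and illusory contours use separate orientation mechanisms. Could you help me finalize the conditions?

Add a condition with the bar among lines. Gray can hide transfer despite equal mean luminance, because aftereffects weaken when the background changes, so a null there wouldn't establish separate mechanisms.

Copy your inducers' orientation, width, spacing and luminance, without offsets. Place these continuous lines midway between the adaptor's line positions, with the bar on top. On each background, subtract its own unadapted subjective vertical from the adapted one. Counterbalance blocks and compare backgrounds within observers, expecting more transfer among lines. Report both, and if the bar shifts there, drop the claim of wholly separate mechanisms.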